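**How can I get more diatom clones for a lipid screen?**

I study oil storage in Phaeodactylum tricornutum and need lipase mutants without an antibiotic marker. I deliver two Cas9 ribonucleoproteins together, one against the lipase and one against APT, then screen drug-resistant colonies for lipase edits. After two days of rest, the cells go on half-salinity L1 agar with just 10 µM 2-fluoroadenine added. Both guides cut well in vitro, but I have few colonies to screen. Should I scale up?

**Best answer**

Change the agar first. Keep the 10 µM 2-fluoroadenine (1.53 mg/L) and add adenine at 5 mg/L, weighed as free base. Although your interest is the lipase, every candidate has to survive as a new APT knockout, and adenine markedly increases how many do.

Your recipe looks logical, since these mutants cannot salvage adenine through APT and can build their own purines. Adenine even harms the wild type. Neither fact predicts recovery after editing, however, and the drug still selects effectively with the supplement present. Nobody knows exactly why it helps.

Evidence on the size of the benefit is limited, so divide your next delivery equally between supplemented and unsupplemented drug plates. Put guide-free cells on both, expecting no growth. Wait at least two weeks, restreak, and genotype both APT alleles. For each medium, multiply the colony count by the fraction confirmed as edited and divide by the cells plated. That tells you whether you still need to scale up. Sequence both lipase alleles too, because resistance does not establish that your second target was edited.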